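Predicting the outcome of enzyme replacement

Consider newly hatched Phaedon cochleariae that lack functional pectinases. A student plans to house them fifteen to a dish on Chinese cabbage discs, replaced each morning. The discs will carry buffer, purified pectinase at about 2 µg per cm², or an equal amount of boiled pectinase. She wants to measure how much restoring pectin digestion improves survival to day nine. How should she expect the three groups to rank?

Active enzyme will give the highest survival, buffer the lowest, and boiled enzyme a value between them. It is tempting to expect the boiled group to match buffer, but even this small amount of inactive protein partly rescues these larvae. Bovine serum albumin (BSA) does so too, which shows that the partial rescue requires no pectinase activity. The protein may act as food or may encourage feeding.

The difference between active enzyme and buffer consequently overstates the benefit of catalysis. The appropriate estimate is survival with active enzyme minus survival with boiled enzyme. Because this gap is narrower, an experiment sized for the full difference may fail to resolve it. A gap half as wide requires roughly four times as many animals.

The student should confirm that her boiled preparation is inactive and add a fourth group receiving the same mass of BSA, with identical wetting agent in all groups. Several pilot dishes of BSA and buffer, scored for survival and consumption per living larva, will indicate how much protein alone helps. Without a pilot, she should assume the controls fall midway, repeat the calculation with higher and lower values, and size the groups for the smallest gap that matters.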